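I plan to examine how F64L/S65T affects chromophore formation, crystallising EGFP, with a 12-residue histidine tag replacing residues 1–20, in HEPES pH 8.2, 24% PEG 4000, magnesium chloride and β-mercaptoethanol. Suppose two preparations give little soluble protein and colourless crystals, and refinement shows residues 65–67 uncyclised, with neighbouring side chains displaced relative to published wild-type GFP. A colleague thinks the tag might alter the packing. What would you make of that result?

I would blame the construct, and I wouldn't draw any conclusion about F64L/S65T from that structure. Ordinary EGFP carries both substitutions, matures efficiently and gives green crystals, so they can't by themselves explain an uncyclised chromophore.

My first thought was that the tag might disturb the packing. A tag added to an intact terminus usually just dangles in solvent, and twelve residues wouldn't bother me. But yours replaces residues 1–20. GFP tolerates losing only about the first half-dozen, and the first β-strand runs from roughly residue 12 to 23. You would be removing the short capping helix and most of one stave of the barrel, including side chains that pack into the core. A histidine-rich sequence can't be expected to substitute for those.

Cyclisation depends on the folded barrel bending the central helix and positioning Arg96 and Glu222. A damaged barrel would account for everything together: little soluble protein, displaced neighbours and no colour. Could the mercaptoethanol be responsible? I doubt it, since interfering with oxidation wouldn't readily explain a backbone that never cyclised, or the poor yield before crystallisation.

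I'd restore residues 1–20 and add the tag to the full-length sequence, preferably with a cleavable linker. Make wild type in the same format, and check for EGFP absorbance near 488 nm before setting up trays. Cleaving the tag from the present construct won't help, because the native residues would still be missing.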